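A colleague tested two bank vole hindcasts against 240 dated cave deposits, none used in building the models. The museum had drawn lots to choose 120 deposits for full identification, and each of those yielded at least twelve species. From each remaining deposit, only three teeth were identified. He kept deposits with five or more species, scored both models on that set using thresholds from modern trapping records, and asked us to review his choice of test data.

His choice is sound, and he should go ahead with the fully identified deposits.

Dropping species-poor sites causes trouble when the richer ones lie disproportionately in predicted-suitable areas. The filter then strips out easy true negatives and missed presences, so specificity and AUC can fall while sensitivity rises, even though the predictions have not changed.

Here a lottery decided which deposits could pass. Three teeth cannot supply five species, and every fully identified deposit cleared the minimum. His retained set is therefore a random half of the caves, and any difference in predicted suitability is due to chance. Meanwhile, three teeth could easily miss a vole that was present. Removing those lists gives cleaner absences and may improve specificity.

The ordinary evaluation is enough.

1. He should keep the modern thresholds and place each retained deposit in every time slice overlapped by its date range.

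2. He should report the numbers of presences and absences, together with prevalence, and confirm that neither class is scarce.

3. For each model, he should count true positives (a), false positives (b), false negatives (c) and true negatives (d). These give sensitivity, a/(a+c), and specificity, d/(b+d). Adding the two and subtracting one gives the true skill statistic. He can also calculate precision as a/(a+b), Sørensen as 2a/(2a+b+c), and F2 as 5a/(5a+b+4c).

4. He should compare the models on these same deposits, leaning on sensitivity, F2 and Sørensen. Even complete identification cannot recover an animal that left no remains.

5. He should rule out an overly generous map by looking at modern fit, the fossil AUC and true skill statistic, and the scores obtained by predicting voles at every cave.

His methods section should mention the drawing of lots, since it explains why the retained deposits represent the whole collection.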